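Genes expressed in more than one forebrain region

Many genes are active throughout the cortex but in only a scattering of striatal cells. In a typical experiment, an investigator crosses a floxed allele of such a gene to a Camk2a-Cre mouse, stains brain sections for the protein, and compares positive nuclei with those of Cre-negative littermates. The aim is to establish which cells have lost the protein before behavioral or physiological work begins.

Treat striatal cholinergic interneurons as targeted until shown otherwise. Although Camk2a drivers are often described as specific to projection neurons, the BAC iCre line recombines in approximately 80% of these interneurons. Their rarity makes this easy to overlook.

Identify the exact driver, then obtain two fractions by co-staining for choline acetyltransferase (ChAT). In controls, f is the proportion of protein-positive cells that are cholinergic. In a reporter cross, r is the proportion of cholinergic cells that are labeled. Once existing protein has cleared, and if other expressing cells are spared, the proportion of positive nuclei remaining is about 1 − f × r. For an efficiently deleted, mainly cholinergic gene, anticipate a fall of 80–90%.

Test the prediction in matched sections and count ChAT cells independently, since unchanged density distinguishes deletion from cell loss. When cortex and interneurons both lose the protein, either may underlie a phenotype.

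Evidence for these figures is limited to one line in young mice. Other drivers, viral promoters and interneuron classes require their own co-staining.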